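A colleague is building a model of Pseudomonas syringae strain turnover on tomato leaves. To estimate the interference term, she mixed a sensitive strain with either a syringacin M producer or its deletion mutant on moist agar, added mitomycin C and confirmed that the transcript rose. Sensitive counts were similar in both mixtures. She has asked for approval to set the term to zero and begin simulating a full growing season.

Zero is premature, because induction probably left the bacteriocin inside its producers. Leaves dry out and become wet again, and drying releases this protein.

She should grow both mixtures on filter discs for 16 hours, dry them for four hours at about 33% relative humidity, and let them recover unrinsed on fresh medium until hour 48. She should then compute log10(sensitive CFU with mutant / sensitive CFU with producer) for dried and undried discs. If only the dried value is positive, the model needs interference tied to drying and rewetting, with its strength checked on plants.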